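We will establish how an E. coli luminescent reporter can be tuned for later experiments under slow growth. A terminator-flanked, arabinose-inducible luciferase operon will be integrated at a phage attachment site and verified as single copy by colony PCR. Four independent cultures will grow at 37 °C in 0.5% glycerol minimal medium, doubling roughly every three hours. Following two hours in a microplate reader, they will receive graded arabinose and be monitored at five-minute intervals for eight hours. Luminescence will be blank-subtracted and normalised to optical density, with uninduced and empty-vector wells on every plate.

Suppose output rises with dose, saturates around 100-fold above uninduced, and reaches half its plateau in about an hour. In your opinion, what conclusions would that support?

An integrated reporter can be influenced by neighbouring transcription or local supercoiling. Here, the terminators limit read-through, the uninduced wells measure any remaining leak, and the locus is identical at every dose. Position might shift absolute brightness or the induction ratio somewhat, but it would have to respond strongly to arabinose itself to manufacture a 100-fold dose response. That is implausible.

A second consideration is what a well average represents. With native arabinose transport, intermediate doses can produce a mixture of induced and uninduced cells. This leaves the culture's dose response intact, and matters only if later experiments require every cell to express at the same intermediate level.

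The timing also deserves a check. A stable protein made at a constant rate and removed only by growth would reach half its plateau in about one doubling, or three hours. A one-hour half-rise is reasonable for light output, which also reflects loss of enzyme activity, substrate supply and any change in induction over time. It is therefore a useful operating figure, but does not measure promoter switching itself.

The results would support the conclusion that this single-copy reporter is functional and tunable at the population level during slow growth on glycerol, with a range of about 100-fold and a half-rise time of about an hour, well within one generation. The curve can be used to choose arabinose doses and sampling times for later experiments in the same strain and conditions.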